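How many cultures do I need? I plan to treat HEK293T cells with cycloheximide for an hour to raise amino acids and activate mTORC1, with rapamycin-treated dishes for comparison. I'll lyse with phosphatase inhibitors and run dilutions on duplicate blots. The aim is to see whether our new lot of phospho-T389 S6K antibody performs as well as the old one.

Before counting dishes, consider that your drug may reach the signal in more than one way. Replication never fixes the resulting misattribution. However often you repeat a clotting assay with GsMTx-4, its block of force-sensitive channels remains mixed with its block of an ATP receptor.

Cycloheximide similarly depletes NPRL2, part of mTORC1's inhibitor GATOR1, with a half-life around 15 minutes for tagged, overexpressed protein. That may strengthen your band, so anyone measuring amino acid sensing should add amino acids directly or follow NPRL2.

You, however, are comparing antibodies, and both lots see the same phosphorylated site whatever caused it. Keep the cycloheximide and make one pooled lysate per condition. Put your replication into the blots, running matched twofold dilutions about three times with identical antibody concentrations and exposures.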